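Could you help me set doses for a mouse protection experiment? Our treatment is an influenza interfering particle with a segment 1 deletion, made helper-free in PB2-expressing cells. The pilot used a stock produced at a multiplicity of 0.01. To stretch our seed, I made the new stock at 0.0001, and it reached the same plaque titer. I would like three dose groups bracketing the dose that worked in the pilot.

Normally you would carry the dose over in plaque-forming units, but your plaques need not contain the therapeutic segment. Cellular PB2 makes it dispensable, and particles without it probably accumulate at very low multiplicity. You could underdose more than tenfold. First, compare both stocks by RT-qPCR, dividing deletion-junction copies by the mean of segments 5 and 8. Next, test dilutions of each against a challenge multiplicity of 0.01 in ordinary cells, reading plaques on ordinary cells too. Bracket the dose giving pilot-equivalent suppression, or remake a weak stock at 0.01. Culture tests may miss interferon-mediated protection, so include a pilot-stock group.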